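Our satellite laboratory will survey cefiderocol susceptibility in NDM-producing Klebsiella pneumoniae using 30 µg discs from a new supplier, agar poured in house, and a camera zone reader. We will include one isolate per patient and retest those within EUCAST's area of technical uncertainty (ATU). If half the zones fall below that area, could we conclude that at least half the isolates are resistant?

Review: The proposal assumes that a test's mistakes stay inside its published warning band. Such a band has a fixed width, whereas a bias from local materials can be larger. Where many samples sit near the threshold, they can be displaced right through it and look unambiguous.

Here the materials are your discs and agar. Cefiderocol zones can understate susceptibility in these organisms, probably because of borderline MICs, brand differences and the drug's reliance on iron availability for uptake. Your combination is untested, so this is a suspicion, but "at least half" could be a large overestimate, however precisely the camera measures.

Zones below the ATU can be falsely resistant too, so the conclusion would have to wait. Confirm every result within or below it by iron-depleted broth microdilution before counting it. To judge the new materials, test local isolates both ways and tabulate MIC categories above, within and below the ATU. Rely on small zones alone only if categorical agreement reaches 90% and no more than 3% of MIC-susceptible isolates are called resistant.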